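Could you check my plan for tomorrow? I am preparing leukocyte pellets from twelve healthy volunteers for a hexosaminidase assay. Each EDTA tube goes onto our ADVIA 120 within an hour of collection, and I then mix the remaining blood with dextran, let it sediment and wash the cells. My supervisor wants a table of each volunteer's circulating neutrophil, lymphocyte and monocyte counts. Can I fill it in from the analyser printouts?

Yes, use the printouts. The ADVIA differential becomes unreliable after cells have been isolated, because neutrophils release myeloperoxidase during handling, stain more weakly and get counted as monocytes. Your tubes reach the analyser fresh, before any dextran is added, so that problem does not arise.

Run your normal controls, review any flags and copy the absolute counts into the table. If you export only percentages, multiply the total leukocyte count by each percentage divided by 100. Label the results as whole-blood values. They describe the circulating cells your supervisor asked about.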